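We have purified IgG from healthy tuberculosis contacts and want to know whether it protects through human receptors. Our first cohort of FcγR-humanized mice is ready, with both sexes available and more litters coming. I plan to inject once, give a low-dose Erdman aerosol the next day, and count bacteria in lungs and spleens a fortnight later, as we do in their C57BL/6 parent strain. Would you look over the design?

Move the harvest to about day 21, and repeat the injection on day 10 to keep antibody present. At a fortnight, untreated humanized mice may hold fewer lung bacteria than the parent strain, which can make protection hard to see. The strains are broadly level by four weeks. Finishing at three also precedes the usual rise in anti-human IgG at four to five.

The support for this timing comes from a single laboratory, so use your coming litters to check it if you can. Infect untreated mice of both strains in one aerosol run, and take seven or eight of each at weeks two, three and four. Adopt the earliest week when humanized counts approach wild-type counts and comfortably clear the detection limit.

That pilot also supplies your SD. Sex-balanced groups of about 16 × (SD/difference)², calculated in log10 CFU, give 80% power. Plan for a modest effect, and do not assume that the 50 μg dose suitable for a potent monoclonal will suffice for donor IgG.

Base your conclusion on lungs. Spleens may still give blank plates, which should be analyzed as left-censored values.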